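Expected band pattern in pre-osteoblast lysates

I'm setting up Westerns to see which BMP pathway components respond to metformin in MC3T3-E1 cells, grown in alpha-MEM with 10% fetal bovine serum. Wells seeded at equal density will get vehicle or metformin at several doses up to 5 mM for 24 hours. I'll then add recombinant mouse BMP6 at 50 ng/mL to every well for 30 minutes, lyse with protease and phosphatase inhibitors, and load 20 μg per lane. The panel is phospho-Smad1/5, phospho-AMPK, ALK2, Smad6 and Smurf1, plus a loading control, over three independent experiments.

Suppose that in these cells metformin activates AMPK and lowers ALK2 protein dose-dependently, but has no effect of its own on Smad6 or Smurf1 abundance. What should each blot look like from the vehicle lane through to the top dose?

I have two timescales to compare: metformin gets 24 hours to change protein levels, while BMP6 gets 30 minutes, ample for Smad phosphorylation but little else.

Could BMP6 induce Smad6 and make it look like a metformin response? Smad6 is a BMP target, but signalling, transcription and translation together need roughly an hour or more to shift the protein appreciably. Every well also gets the same pulse, so it could not readily create a rise with metformin dose. Any early induction would, if anything, be weaker where ALK2 is lower.

I also wonder whether the stimulus could mask receptor loss. BMP6 at 50 ng/mL is roughly 1.5 to 2 nM, a solid dose with ligand in excess over receptors. That does not replace missing receptors, though, and ALK2 is a major route for BMP6 signalling. Spare capacity or ALK3 could cushion a small loss, but a substantial one should show at 30 minutes, while phospho-Smad is still building or just reaching its peak.

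From vehicle to 5 mM, I therefore expect phospho-AMPK to strengthen and ALK2 to fade progressively. Phospho-Smad1/5 should be strongest in the vehicle lane, which also received BMP6, and weaken with dose, perhaps less steeply than ALK2 and without disappearing. Smad6, Smurf1 and the loading control should stay essentially even across the lanes.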